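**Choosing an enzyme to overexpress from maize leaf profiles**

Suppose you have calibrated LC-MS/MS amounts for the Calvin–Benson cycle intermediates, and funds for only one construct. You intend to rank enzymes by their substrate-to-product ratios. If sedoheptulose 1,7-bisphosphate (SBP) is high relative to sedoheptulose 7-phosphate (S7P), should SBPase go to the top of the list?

The ratio alone cannot justify that. Much of the SBP measured in maize leaves can stay unlabelled in ¹³CO₂, so even an accurate total can overstate the pool working in photosynthesis.

Rank the candidates with SBP included and again with it excluded, and keep the conclusions common to both. The case for SBPase depends on SBP, so feed your own leaves ¹³CO₂ for 30 and 60 minutes. Accept the total if SBP labels like S7P and ribulose 1,5-bisphosphate, and drop it if it alone lags. Until then, list SBPase as an unvalidated target.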